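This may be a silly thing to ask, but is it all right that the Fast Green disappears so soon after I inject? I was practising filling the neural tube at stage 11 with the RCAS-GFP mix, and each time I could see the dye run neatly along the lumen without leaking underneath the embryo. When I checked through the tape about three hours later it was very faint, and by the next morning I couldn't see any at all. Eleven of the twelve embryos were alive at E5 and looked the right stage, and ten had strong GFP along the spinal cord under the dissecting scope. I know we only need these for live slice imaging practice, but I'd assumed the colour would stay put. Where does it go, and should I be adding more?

Yes, that's completely normal, and you don't need more. Fast Green is just there to show where the injection goes. It's a small, water-soluble dye, so it diffuses out into the surrounding tissue and egg fluids and gets diluted as the embryo grows. Fading within hours is expected.

The virus works independently of the dye. It integrates into dividing cells and keeps spreading, which is why the GFP lasts. With eleven of twelve alive and ten strongly labelled, your injections are going very well, so keep the mix as it is.

For slice practice, pick an embryo or two with patchier GFP as well as the brightest, since individual cells are easier to follow when their neighbours are dark.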